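A yeast geneticist naturally assumes that a blot showing phosphorylation of normal Chk1, a damage-response protein, will show it in mutants too. Yet a weakly phosphorylated mutant can look unmodified until the protein is enriched and probed with a phospho-specific antibody.

In the fly gut, the standard reporter of Notch signalling marks strongly signalling cells and leaves stem cells blank, although a more sensitive reporter finds activity in both. Each test suits a strong responder, and so turns "less" into "none".

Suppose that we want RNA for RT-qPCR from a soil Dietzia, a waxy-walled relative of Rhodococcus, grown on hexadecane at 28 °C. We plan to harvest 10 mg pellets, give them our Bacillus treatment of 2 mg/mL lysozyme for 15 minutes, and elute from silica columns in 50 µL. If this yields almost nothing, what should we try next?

One treatment, calibrated on an easy organism, is judging a harder one, and anything that needs a stronger push will seem wholly unresponsive. Bacillus corresponds to normal Chk1 or the bright gut cells, and Dietzia perhaps to their faint counterparts. We risk abandoning an enzyme that works. Unlike those cases, however, this one needs a stronger input, since better detection cannot recover RNA from unopened cells.

Rhodococcus can resist the mild treatment, yet despite their mycolic acid envelopes both it and Gordonia lyse reliably at 40 mg/mL. For Dietzia, this is a lead to test. Resuspend each pellet in 100 µL of 40 mg/mL lysozyme without detergent, and incubate for an hour at 37 °C, beside low-dose and enzyme-free controls. Keep the silica column, because in those relatives both TRIzol after lysozyme and beating with steel beads mostly fail. Treat with DNase and run a gel. If the original digestion was simply too mild, the stronger one should give more RNA, with distinct 23S and 16S bands.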